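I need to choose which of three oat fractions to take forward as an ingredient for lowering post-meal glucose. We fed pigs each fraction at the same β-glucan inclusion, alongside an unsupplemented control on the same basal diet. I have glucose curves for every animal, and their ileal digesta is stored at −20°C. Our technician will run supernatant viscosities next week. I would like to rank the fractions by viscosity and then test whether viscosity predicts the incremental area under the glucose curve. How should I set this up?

The routine approach is to thaw, spin, measure and put those numbers into a regression, but freezing and thawing can remove nearly all of β-glucan's contribution to the reading. All three fractions might resemble the control. You would then be ranking noise and could wrongly decide that viscosity is unrelated to glucose. Getting this measurement right matters more than the choice of model.

1. Settle the preparation on spare digesta by comparing heating before centrifugation with heating the supernatant alone. Spinning first might discard aggregates, whereas heating first might extract previously undissolved polymer. Use one order throughout. The steps below assume that you spin first.
2. Thaw and stir each sample, centrifuge it at 12,000 × g for 10 minutes, and separate the supernatant into two portions.
3. Keep one portion sealed at 80°C for 10 minutes, then mix and cool it. This is the essential step. Include every control, since these can become about twice as viscous.
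4. Read both portions under matching conditions, for example 20°C and 129 s⁻¹. Leave instrument range for increases beyond a hundredfold.
5. Report both values, and rank the fractions by heated fraction viscosity minus heated control viscosity. Obtain confidence intervals from a log-link gamma model.
6. Regress glucose area on log heated viscosity, using one point per pig. Repeat with diet as a term to see whether the association also holds within diets.
7. Digest a heated, cooled aliquot from each fraction with lichenase. Thinning toward the control points to β-glucan rather than starch or protein.

The evidence behind this treatment is slim, and aggregation is only the likely explanation. Heated values reflect recoverable thickening, so the order in the living gut could differ. Before committing to an ingredient, weigh the glucose responses directly and confirm the ranking on some freshly collected, unheated digesta.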